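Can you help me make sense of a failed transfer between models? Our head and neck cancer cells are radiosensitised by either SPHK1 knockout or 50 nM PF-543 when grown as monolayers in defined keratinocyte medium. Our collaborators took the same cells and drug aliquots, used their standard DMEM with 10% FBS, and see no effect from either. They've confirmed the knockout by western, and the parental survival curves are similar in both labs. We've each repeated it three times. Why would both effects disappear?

The likeliest explanation is that their serum supplies S1P. Knockout and PF-543 both remove the cells' own SphK1-derived supply, which matters in your defined medium, but 10% FBS typically provides tens of nanomolar, enough to activate the receptors regardless. That would erase both effects while leaving parental survival unchanged, since those cells have S1P either way. Drug binding to serum wouldn't explain the knockout result.

Next most likely is that other serum components, such as LPA or growth factors, provide survival signals that make SphK1 dispensable. The third possibility is a change in cell state, because keratinocyte medium is usually low in calcium, and DMEM with serum alters adhesion and differentiation.

I'd separate these in one lab, comparing parental, PF-543-treated and knockout cells in your medium, your medium plus 100 nM S1P, their medium, and DMEM with 10% charcoal-stripped FBS. Deliver S1P in fatty-acid-free BSA with a matched carrier control, starting a couple of hours before irradiation and replenishing daily for the first few days, as cells degrade it. One dose that separates your curves well, perhaps 4 Gy, will do for screening. Normalise each condition to its own unirradiated plating efficiency.

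If S1P abolishes sensitisation in your medium and stripped serum restores it in theirs, you have a good case, and adding S1P back to stripped serum would clinch it. If stripping works but S1P doesn't rescue, try LPA. If neither changes anything, raise the calcium in your medium to about 1.8 mM and, separately, add serum for just the day around irradiation. Should the effect survive in their medium in your hands, compare protocols, especially plating before versus after irradiation and the length of drug exposure. Ask them to send their FBS lot for all this.

Both labs' results can be right. Since tumours can also get S1P from plasma and stroma, I'd settle this dependence before planning any animal work.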